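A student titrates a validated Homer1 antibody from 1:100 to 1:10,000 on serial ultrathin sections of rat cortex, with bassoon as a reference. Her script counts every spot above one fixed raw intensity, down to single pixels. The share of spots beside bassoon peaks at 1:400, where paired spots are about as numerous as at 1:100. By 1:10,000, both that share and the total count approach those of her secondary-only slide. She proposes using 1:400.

**1. When is seeking the peak share misleading?**

With normalized, size-filtered detection, a validated antibody's share can stay nearly level over a hundredfold dilution while detected synapses dwindle severalfold. Density must then guide dilution.

**2. Does that describe her measurement?**

No. Her cutoff is fixed and specks are counted. Dim labeling drops out while background persists, so the usual reading, that background dominates the weakest stain, fits.

**3. What should she do?**

She should divide paired spots by total spots and take the peak, 1:400, as planned. It also preserves her synapse count.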